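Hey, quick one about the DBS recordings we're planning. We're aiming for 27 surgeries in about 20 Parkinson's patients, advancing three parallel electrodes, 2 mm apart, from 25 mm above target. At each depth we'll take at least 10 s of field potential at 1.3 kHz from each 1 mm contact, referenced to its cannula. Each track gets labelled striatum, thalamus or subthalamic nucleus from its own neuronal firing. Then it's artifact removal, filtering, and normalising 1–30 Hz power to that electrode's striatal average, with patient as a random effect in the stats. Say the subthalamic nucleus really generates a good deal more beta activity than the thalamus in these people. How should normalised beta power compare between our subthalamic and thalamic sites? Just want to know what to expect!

You should see higher normalised beta power, around 13–30 Hz, at your subthalamic sites than at your thalamic ones. Along a typical track, expect it to climb as you enter the subthalamic nucleus, often peaking in the dorsolateral motor part and easing off ventrally.

The thing I'd think about is volume conduction. A contact referenced to its cannula picks up some activity from beyond the tissue it sits in, so the thalamic recordings will contain a little subthalamic beta, and both will share some signal from distant sources such as cortex. To erase the difference, that shared signal would have to swamp the local one. But fields from a small nucleus fall off steeply with distance, and your thalamic sites will mostly be several millimetres away, with the zona incerta in between. A 1 mm contact inside a strong beta source should see considerably more of it than one that far above. So the spread will blur the boundary and shrink the contrast somewhat, while leaving the order intact.

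The normalisation preserves that order too. Thalamic and subthalamic values from one electrode are divided by the same striatal average, which removes differences in overall signal scale between electrodes without changing the ratio between the two structures. Your labels come from each track's own firing, so you aren't using beta to define the regions you then compare. Ten seconds covers well over a hundred beta cycles, and 1.3 kHz is ample sampling.

The size of the gap and the peak frequency will vary between people, and tracks that only graze the nucleus may show little rise. With about 20 patients, and the random effect accounting for repeated recordings from each, a large underlying difference should come through clearly at the group level.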